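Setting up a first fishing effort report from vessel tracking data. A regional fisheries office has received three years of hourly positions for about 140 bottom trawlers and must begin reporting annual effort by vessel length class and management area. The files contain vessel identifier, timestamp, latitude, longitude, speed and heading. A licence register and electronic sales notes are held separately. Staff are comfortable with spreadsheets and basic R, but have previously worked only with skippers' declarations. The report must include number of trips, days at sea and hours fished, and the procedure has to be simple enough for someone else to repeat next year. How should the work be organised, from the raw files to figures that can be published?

Build one scripted R workflow, and test it on a month of data from ten vessels. First write down the definitions: a trip runs from harbour exit to return, days at sea are elapsed hours divided by 24 (unless your reporting rules require calendar days), and hours fished are time at towing speed.

Leave the raw files untouched. Convert times to UTC, remove duplicates and positions implying speeds above about 14 knots, and join vessel length from the register by identifier and date. Use sf to assign management areas and flag positions within harbour polygons, starting with 1 to 2 km buffers, then number the trips.

Check for gaps near ports, since a missed harbour call merges two trips. Split where a boat vanishes inbound and reappears outbound with time to have stopped, tuning this per port against sales notes. Estimate arrival and departure from distance to harbour divided by steaming speed, so dock time isn't counted as sea time.

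Give each position the time until the next, capping it at two hours for fishing time and reporting the excess as unobserved. Choose towing speeds from histograms for each fleet, typically 2 to 4 knots, excluding harbour approaches. Sum time by year, length class and area, assigning each trip to its main fishing area so it counts once.

Before publishing, match trips to sales notes, compare totals with declarations, and inspect about 30 tracks, including the longest trips. Shift the speed limits by half a knot to show sensitivity, and label fishing hours as estimates. Pool cells with fewer than three vessels, or follow your confidentiality rule. Finally, have a colleague reproduce the tables from a one-page instruction sheet.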